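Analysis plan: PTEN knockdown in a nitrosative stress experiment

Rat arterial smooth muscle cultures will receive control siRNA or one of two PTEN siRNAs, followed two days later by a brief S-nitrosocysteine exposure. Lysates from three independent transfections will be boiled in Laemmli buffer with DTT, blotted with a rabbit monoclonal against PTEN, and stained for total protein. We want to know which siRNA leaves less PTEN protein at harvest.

Knockdown will be measured by standard densitometry. The preparation of the samples justifies this choice. On non-reducing blots of rat aortic smooth muscle cells given S-nitrosocysteine, at least one monoclonal detects oxidized PTEN poorly, and a weak band could then be mistaken for missing protein. Here every sample is reduced with DTT before electrophoresis. Reduction restores the band, so its intensity can be read as abundance, and no additional redox controls are needed.

Equal protein loads from each transfection will be run on one gel and imaged within the linear range. After background subtraction, each PTEN band will be divided by the total protein signal in its lane. We will then calculate:

Knockdown (%) = 100 × [1 − (normalized PTEN with test siRNA)/(normalized PTEN with control siRNA)].

Each comparison will use the control from the same transfection. All three values will be shown for each siRNA, together with their mean. We will make no claim about oxidation from these blots, and will select the siRNA that leaves the lower normalized PTEN signal.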